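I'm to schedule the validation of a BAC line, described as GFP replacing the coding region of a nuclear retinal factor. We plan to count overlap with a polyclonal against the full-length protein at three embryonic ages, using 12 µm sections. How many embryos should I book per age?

Replication assumes that my two signals are independent. If one fault drives both, more samples just tighten a wrong estimate. I recall that two calcineurin inhibitors can both understate a fungus's need for that enzyme, possibly because neither accumulates well enough inside it. My equivalent would be an antibody that sees the reporter: every embryo would endorse the line, faithful or not.

The supposed replacement might have left an antibody-binding native fragment in frame with GFP, so numbers must wait. First I'll look for cytoplasmic staining peculiar to transgenics, sequence the junction, and stain cells transfected with any fusion. If it's recognised, I'll need both transgenic and nontransgenic embryos at each age, to compare GFP and native protein against an independent cell-type marker.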